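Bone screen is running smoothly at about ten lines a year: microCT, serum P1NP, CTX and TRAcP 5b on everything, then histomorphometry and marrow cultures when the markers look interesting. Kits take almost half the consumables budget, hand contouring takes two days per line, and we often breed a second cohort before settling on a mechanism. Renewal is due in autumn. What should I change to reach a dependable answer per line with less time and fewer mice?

I'd stop using serum markers to decide which lines get followed up, and collect the first cohort so that it can supply the mechanism too. The markers are noisy and reflect skeletal size and cell number as well as activity, so they can send you after the wrong cell. In dense lines, CTX can be high while osteoclasts barely resorb, and dividing by TRAcP 5b may not correct this, since the defect can also impair TRAP secretion.

- Label every mouse with calcein and alizarin, about seven and two days before culling for young adults.
- Scan one femur and a vertebra, then keep them in 70% ethanol for plastic embedding. Fix a tibia for TRAP staining, freeze the other femur for bending, and cryopreserve spare marrow, or spleen cells from both genotypes if bone fills the cavity.
- Let microCT trigger histomorphometry, using thresholds set beforehand from your accumulated wild types. Those data will also give you group sizes, often eight to ten per sex.
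- For every dense line, culture the banked cells on bone slices and measure resorption per osteoclast.
- Bank fasted serum at −80°C and assay it only for a specific question.
- Put the kit savings into automated segmentation, using your scanner's scripts or Dragonfly. Validate it on hand-contoured lines and keep a visual check, especially for dense bones.

Before switching, review your last twenty lines for how often serum changed the conclusion and why each second cohort was needed. Keep any marker that caught something microCT missed, and reserve new cohorts for borderline results or interventions. That audit, plus a two-line pilot, would make a strong case for the renewal.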